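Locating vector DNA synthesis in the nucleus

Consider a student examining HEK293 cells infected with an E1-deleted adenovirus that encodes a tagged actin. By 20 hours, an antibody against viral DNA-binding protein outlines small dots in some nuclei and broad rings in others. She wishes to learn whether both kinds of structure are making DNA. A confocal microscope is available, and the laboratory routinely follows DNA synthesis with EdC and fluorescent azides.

The host line dictates the label. In HEK293 or HER911 cells, EdC leaves even active viral compartments near background, so both structures would appear idle.

The student should instead give 50 µM 5-vinyl-2′-deoxyuridine during hours 16 to 20. After fixation, permeabilization, and far-red immunostaining, she applies fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Intercalation makes this reagent react efficiently where conventional tetrazines fail. A dot or ring counts as active when its signal exceeds that of matching structures in infected cells given the probe without the nucleoside.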